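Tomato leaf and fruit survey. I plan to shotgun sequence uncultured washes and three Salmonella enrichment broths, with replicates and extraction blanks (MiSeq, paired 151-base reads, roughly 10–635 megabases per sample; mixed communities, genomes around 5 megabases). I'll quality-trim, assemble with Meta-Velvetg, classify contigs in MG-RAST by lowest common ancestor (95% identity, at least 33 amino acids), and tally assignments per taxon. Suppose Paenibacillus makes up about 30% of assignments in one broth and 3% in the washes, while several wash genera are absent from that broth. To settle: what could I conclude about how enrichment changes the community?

I first need to ask what one assignment represents. It comes from a contig, and unless I carry read depth through, a contig built from ten thousand reads can count the same as one built from ten. Once a genome is well covered, more reads add little sequence and can even merge contigs, lowering its tally. Sparse genomes barely assemble at all.

Is that large enough to matter here? Roughly, an organism supplying 30% of the DNA gets 0.6-fold coverage in a 10-megabase library and 38-fold in a 635-megabase one. At 1%, it gets only 0.02-fold to 1.3-fold. Since useful assembly needs several-fold coverage, my samples span everything from almost no recovery to saturation. A dominant organism could be heavily undercounted, while a moderately abundant, fragmented one could lead the tally. That could distort even a tenfold contrast, and replicates and blanks would not correct it.

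The missing genera have a related problem. If other organisms multiply a thousandfold, a genus that survives unchanged can drop below the assembly threshold. A shallower broth library could hide it too.

I could therefore conclude only that the assembled, classifiable sequence differs between broth and washes. Paenibacillus enrichment is plausible, but I could not claim that it rose tenfold, makes up 30% of the community, or that other genera were eliminated. I would classify the trimmed reads directly, or map them to contigs and include the unassembled reads, then remove tomato sequence and compare at matched depth. Claims of actual growth or loss would also need absolute measurements, such as qPCR.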